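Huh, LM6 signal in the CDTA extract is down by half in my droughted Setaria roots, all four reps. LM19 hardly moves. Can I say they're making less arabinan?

Not yet. You can say there's less CDTA-extractable LM6 epitope. Steady LM19 argues against generally poorer extraction, but the arabinan could be more tightly bound, trimmed after deposition or made in smaller amounts. LM6 also recognises some arabinogalactan proteins.

I'd extract the pellets with sodium carbonate, then 4 M KOH, and run LM6 on dilution series of all the fractions, matched by starting wall mass. If the missing signal turns up there, extractability has changed. Include LM2 to see whether arabinogalactan proteins fall too.

If LM6 is down throughout, confirm with linkage analysis for 5-linked arabinose, since total arabinose in Setaria mostly reflects arabinoxylan. That would support "contain less", while "making less" needs labelling. Compare equivalent root zones too, because drought changes the proportion of young tissue.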